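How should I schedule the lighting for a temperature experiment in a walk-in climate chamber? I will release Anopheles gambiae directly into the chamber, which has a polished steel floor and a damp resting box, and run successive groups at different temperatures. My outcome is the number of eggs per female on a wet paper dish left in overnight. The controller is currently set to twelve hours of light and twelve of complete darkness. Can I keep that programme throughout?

Keep the programme, but on collection nights add a separately powered dim lamp that shines on the dish until morning, and stand the dish near the resting box. Your chamber is effectively a large cage with a reflective floor. Without that light, eggs often land on the steel, and you could misread the shortfall as a temperature effect. Use the same cool lamp, position and setting in every run. Experience with this approach is narrow, so try it in your chamber beforehand, and count floor eggs as well as dish eggs at each temperature.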